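A tiny injection of tracer beneath a young mouse's cortex labels neurons that send axons to lower brain regions, but misses the earliest-born group. Anyone who assigns all untraced neurons to the other class, which projects within the forebrain, can get the birth order of the two classes backwards.

Cultured cells given several plasmids together often express only some, for unknown reasons. Counting cells by one plasmid's marker therefore includes many that lack another's product, and understates what a fully expressing cell makes.

In both cases, one signal is trusted to report something that nobody measured in each cell.

Exercise.

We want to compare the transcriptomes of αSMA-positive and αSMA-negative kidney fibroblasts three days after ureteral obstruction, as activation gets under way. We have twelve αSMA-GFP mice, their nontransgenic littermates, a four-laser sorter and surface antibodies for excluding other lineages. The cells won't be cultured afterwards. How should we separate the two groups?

Solution. The convenient choice, GFP, would have one gene vouch for another, and would define a class by silence. Missed cells then accumulate in that class. Dark myofibroblasts would match the untraced neurons, and GFP the lone plasmid marker, although here the main danger lies among the negatives. Expression differences would be underestimated.

This reporter overlooks about 80% of αSMA-positive cells four days after cardiac infarction, even though most green cells are genuine. Both measures pass 90% by day 10, so it probably lags. For kidney, that is only grounds for suspicion.

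Co-stain GFP and αSMA on day 3, setting thresholds with injured nontransgenic kidney and fluorescence-minus-one controls. Sort on GFP if over 90% of stained cells are green, over 90% of green cells stain, and under 10% of dark cells stain. Otherwise validate a later day, or sort fixed cells on αSMA antibody, with RNase inhibitors and a trial of RNA quality.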